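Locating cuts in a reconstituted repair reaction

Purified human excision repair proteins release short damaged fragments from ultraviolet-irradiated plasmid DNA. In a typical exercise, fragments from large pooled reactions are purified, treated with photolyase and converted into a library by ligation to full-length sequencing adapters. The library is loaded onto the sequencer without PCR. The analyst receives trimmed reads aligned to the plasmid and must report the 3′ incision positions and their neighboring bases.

Read ends can mislead when library PCR, notably with KAPA HiFi, amplifies unligated fragments by priming on insert bases resembling the 3′ adapter's start. Trimming then shortens the insert and creates a false downstream motif, which calls for discarding reads followed by those bases.

This library underwent no PCR, so that route is closed, and such a filter would remove only authentic cuts. Proceed in the usual way. Assign each incision immediately after the read's 3′ base, extract the surrounding reference bases on the same strand, and compare their frequencies with those at comparable plasmid sites.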